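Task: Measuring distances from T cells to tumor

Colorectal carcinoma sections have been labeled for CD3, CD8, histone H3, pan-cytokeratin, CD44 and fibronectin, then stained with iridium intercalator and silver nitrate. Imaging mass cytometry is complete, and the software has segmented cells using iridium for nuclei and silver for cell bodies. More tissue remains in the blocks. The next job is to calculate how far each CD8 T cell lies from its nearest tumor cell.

Check the nuclei before measuring distances. Silver nitrate after iridium can produce flakes containing both metals, even at 10 µM. A flake lying over cytokeratin may become a false tumor cell and shorten nearby distances. Deleting the silver channel leaves that false nucleus in place.

Diagnosis: Overlay silver, iridium and histone H3, looking for shared silver-iridium specks without matching H3. Calculate Pearson correlations between per-cell mean intensities. Iridium should track H3, and any positive correlation with silver should be traced back to the images.

Remedy: If flakes are present, cut new sections and omit silver. Following antibodies, wash twice in Tris-buffered saline, apply intercalator for ten minutes, wash in the buffer for five minutes, dip in doubly distilled water and dry overnight at room temperature.

Scale pan-cytokeratin, CD44 and fibronectin individually between their 0.5th and 99.5th percentiles, clip to 0–1, and average those that stain well. Segment with this composite and iridium, reassign cell types, and then measure distances. Treat distances from the original segmentation as unreliable, since the size of the error is unknown.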